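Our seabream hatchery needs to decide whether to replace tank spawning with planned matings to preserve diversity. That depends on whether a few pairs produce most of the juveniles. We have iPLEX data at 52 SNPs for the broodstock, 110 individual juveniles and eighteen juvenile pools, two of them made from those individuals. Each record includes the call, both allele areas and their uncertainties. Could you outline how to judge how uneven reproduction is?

Your measure of evenness depends on the pool frequencies. Noise recorded at absent alleles can give unsuccessful parents apparent offspring, so make two corrections first.

Begin by reducing every area by its own uncertainty, calling the results x for A and y for B. Compared with raw ratios, this can give much more compact homozygote groups with nearly unchanged heterozygotes. Exclude records where x + y falls below about 3, raise negatives to zero and calculate p = atan2(y, x)/(π/2) in radians.

Next, average p by genotype among called fish at each SNP. Assign those averages frequencies of 0, 0.5 and 1, and interpolate pools between them, capping at the extremes. If BB fish average 0.78, a pool at 0.78 should read 1, which a heterozygote-only factor would miss.

Then fit these frequencies to the candidate pairs' mean frequencies by nonnegative least squares, rescale to one and examine how concentrated the shares are. Trust only broad differences with 52 SNPs.

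Subtraction's benefit for final estimates remains untested. View the clusters both ways, and verify rare alleles in your two known pools before deciding.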